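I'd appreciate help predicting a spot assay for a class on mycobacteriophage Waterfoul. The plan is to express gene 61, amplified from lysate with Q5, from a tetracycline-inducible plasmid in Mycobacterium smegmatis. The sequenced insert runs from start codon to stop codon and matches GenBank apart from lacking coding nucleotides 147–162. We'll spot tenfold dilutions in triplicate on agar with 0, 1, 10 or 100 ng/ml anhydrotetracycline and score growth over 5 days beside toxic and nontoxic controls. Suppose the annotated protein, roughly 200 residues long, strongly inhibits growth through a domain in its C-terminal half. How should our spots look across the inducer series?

An inducible toxicity assay relies on the cloned sequence encoding the intended protein, and the presence of both start and stop codons does not guarantee that. Nucleotides 147–162, counted inclusively, span 16 bases. Because 16 is not a multiple of three, the deletion shifts the reading frame. The first 48 codons are intact, but from about residue 49 or 50 the ribosome reads a different frame until it meets a stop. The inhibitory domain, somewhere beyond residue 100, will not be made from the normal start.

Two things could still produce inhibition. An internal start codon downstream of the deletion could yield the C-terminal domain, but it would need a usable ribosome-binding site and enough expression of a folded fragment. Alternatively, the frameshifted product could itself be harmful, since GC-rich phage DNA has relatively few stop codons and may encode a long aberrant tail. Nothing given points to either, and both are much less likely than simple loss of activity.

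The spots should therefore resemble the nontoxic control at 0, 1, 10 and 100 ng/ml, growing to about the same final dilution with an efficiency of plating near 1, while the toxic control declines on induction. That result would say nothing about the toxicity of intact gene 61. To see the expected dose-dependent loss of growth, sequence other clones and use one with the full reading frame. If all carry the deletion, sequence the PCR product from the lysate, and repair or synthesise the gene as needed.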